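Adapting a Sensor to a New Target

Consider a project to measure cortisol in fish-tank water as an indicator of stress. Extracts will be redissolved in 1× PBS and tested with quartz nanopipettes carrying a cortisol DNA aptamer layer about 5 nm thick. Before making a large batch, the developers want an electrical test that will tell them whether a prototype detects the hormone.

The obvious test, watching the largest available current, can reject a working design. With dopamine and serotonin aptamers in roughly 10 nm quartz tips in PBS, the response lies on the low-current branch, where the pipette is positive relative to the bath. Dopamine reduces that current and serotonin increases it, although their charges match. The pattern is not established for cortisol aptamers, but it supplies a starting point.

Make openings of about 10 nm, and coat some with a scrambled sequence. Record from −0.5 to +0.5 V in repeated blanks and at several cortisol concentrations, including very dilute ones. At each end of the sweep, compute I/I₀ − 1, where I₀ is the mean blank current at that voltage. Let these measurements supply the sign. Neither the target's charge nor evidence that the aptamer swells or shrinks is a safe predictor.

Examine +0.5 V first, and then compare signal with blank drift at both polarities. Keep prototypes whose concentration trend exceeds both drift and the scrambled response, and calibrate where that margin is greatest.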